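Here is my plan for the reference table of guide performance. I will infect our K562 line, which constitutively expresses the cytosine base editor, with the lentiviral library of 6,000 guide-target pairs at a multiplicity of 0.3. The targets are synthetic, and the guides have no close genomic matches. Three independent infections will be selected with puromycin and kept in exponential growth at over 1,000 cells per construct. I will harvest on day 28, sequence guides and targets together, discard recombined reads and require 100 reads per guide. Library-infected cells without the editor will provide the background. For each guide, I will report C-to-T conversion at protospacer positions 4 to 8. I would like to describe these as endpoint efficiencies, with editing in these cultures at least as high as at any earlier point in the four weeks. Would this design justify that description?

A completed C-to-T edit is copied faithfully at division, and the editor cannot reverse it. Your sequencing, however, gives the fraction of recovered molecules that carry the edit. For that fraction never to fall, edited cells must also keep their share of the culture for four weeks.

Several threats to that share are small. The targets are synthetic and the guides lack close genomic matches, so the intended edits should not affect growth. Over 1,000 cells per construct limits drift, the low multiplicity keeps most infected cells to one construct, and discarding recombined reads removes mismatched pairs. A hundred reads leaves sampling error of up to about five percentage points, but no downward trend.

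The editor itself is harder to dismiss. Cytosine base editors can deaminate DNA and RNA independently of their guides, and sustained expression can slow growth. Expression also varies among cells and can be silenced, even from a constitutive promoter. Cells with little editor at infection will tend both to remain unedited and to grow faster. Puromycin selection for the library does nothing to remove them.

How much could that matter? Suppose that on day 7, active cells make up 80% of the culture and have plateaued at 75% editing, giving 60% overall. If they expand just 5% less each day than inactive cells, they make up about 58% by day 28, and you measure roughly 43% without a single edit having reverted. Those numbers are only illustrative, but fast guides would be most exposed because they have little further editing to offset the dilution. All three infections could agree, since they share a parental line, and the editor-free control would show nothing amiss.

I do not know that your cultures will decline, but this design cannot support saying that they have not. Keep the experiment and add harvests from the same cultures around days 7 and 14. Label the table as editing measured on day 28, and report how it compares with those earlier samples.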